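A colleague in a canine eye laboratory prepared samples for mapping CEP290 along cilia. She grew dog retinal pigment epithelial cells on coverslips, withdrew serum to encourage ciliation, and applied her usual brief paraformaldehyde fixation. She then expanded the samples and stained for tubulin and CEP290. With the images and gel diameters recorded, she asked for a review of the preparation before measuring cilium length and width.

The preparation is appropriate. Brief fixation becomes a problem in dog retina when photoreceptor outer segments must be imaged, because their membrane stacks end up broken and unevenly swollen. Those eyecups need 3 hours in 4% paraformaldehyde and another 24 hours in 2%.

Her samples are cultured epithelial cells, which make no outer segments. There is no such structure to protect, and cultured cells cannot be assumed to tolerate prolonged fixation equally well. She should keep her protocol, divide the measured dimensions by her expansion factor, and continue the analysis.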